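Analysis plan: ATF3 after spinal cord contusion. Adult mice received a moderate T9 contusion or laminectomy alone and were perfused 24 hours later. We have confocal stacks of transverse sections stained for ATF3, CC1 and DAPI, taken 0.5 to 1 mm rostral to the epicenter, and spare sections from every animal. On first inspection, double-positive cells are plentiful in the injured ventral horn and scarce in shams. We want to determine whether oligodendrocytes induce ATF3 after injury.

The result depends chiefly on the identity of the ventral horn cells. By 24 hours after contusion, grey matter neurons near the lesion can become CC1-positive, although CC1 still works in sham grey matter and injured white matter. Simply counting double-positive cells could therefore credit neuronal ATF3 to oligodendrocytes. Shams cannot exclude this because the labelling follows injury, and control IgG says nothing about cell identity.

1. We will score grey and white matter separately, at matched distances from the epicenter or the equivalent sham level.
2. We will stain spare sections for CC1, ATF3 and NeuN. Comparing overlap within individual cells in injured and sham mice will give an estimate of f, the fraction of CC1-positive cells that are neurons.
3. We will flag large cell bodies with large, pale nuclei as possible neurons even when NeuN is absent, since injury can weaken NeuN.
4. On sections stained for CC1, ATF3 and SOX10, we will accept a grey matter cell as an oligodendrocyte only if it has both CC1 and nuclear SOX10. ATF3 positivity will be calculated per mouse, separately for confirmed oligodendrocytes and neurons.
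5. We will claim induction in grey matter oligodendrocytes only if it survives this definition. White matter provides a more reliable test of oligodendrocyte expression, but cannot identify the ventral horn cells.

The uncorrected rate equals f × N + (1 − f) × O, where N and O are the ATF3-positive rates in labelled neurons and true oligodendrocytes, so it can rise while O stays constant. Evidence for the neuronal labelling is limited and these checks are reasoned precautions, so we will measure f instead of assuming a value.

If restaining fails, we will report ATF3 in grey matter cells of unresolved identity, possibly neurons, and confine oligodendrocyte claims to white matter.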